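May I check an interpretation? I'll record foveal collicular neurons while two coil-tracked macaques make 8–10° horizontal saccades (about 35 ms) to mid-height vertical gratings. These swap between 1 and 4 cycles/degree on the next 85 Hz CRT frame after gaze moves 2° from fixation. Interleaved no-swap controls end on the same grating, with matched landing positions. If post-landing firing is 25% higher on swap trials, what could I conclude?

I first wonder whether the swap could arrive after landing and simply evoke a visual transient. The eye should cross 2° roughly 10–12 ms into the saccade. Coil detection adds perhaps 1 ms, the next frame 0–12 ms, and scanning to mid-height about 6 ms. That puts the swap at roughly 17–31 ms, before landing.

The latest swaps fall during deceleration, but a CRT draws in brief flashes. The old grating last appears about 12 ms earlier, while the eye is moving fast and is still degrees from its goal. A settled fovea therefore never sees both gratings. That would take more than an extra frame of delay, which a photodiode record would reveal.

I also consider spatial-frequency preference, but the final grating and landing position are matched, so neither explains the difference.

I would conclude that these neurons' post-landing responses depend on what the target was before landing, with 25% more firing when it changes during the saccade. If both swap directions show this, it supports sensitivity to a transsaccadic mismatch. That is consistent with prediction error, though it doesn't separate prediction from other stimulus-history effects or show that the comparison originates in the colliculus.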